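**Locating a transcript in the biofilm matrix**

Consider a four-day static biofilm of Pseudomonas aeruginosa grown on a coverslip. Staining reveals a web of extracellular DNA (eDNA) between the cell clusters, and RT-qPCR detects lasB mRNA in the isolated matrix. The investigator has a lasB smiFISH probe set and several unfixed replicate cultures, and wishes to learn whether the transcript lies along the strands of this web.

The strands must be partly digested first. Matrix RNA is bound to eDNA, probably as hybrids, so probes applied to an intact web give little signal even where the transcript is present.

Incubate rinsed replicates with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C in 100 mM Tris (pH 7.5), 25 mM MgCl2 and supplementary CaCl2. Rinse with nuclease-free water and equilibrate for 15 minutes at 22°C in fresh 40% formamide, 1× SSC. Hybridise overnight at 37°C in darkness, wash, and counterstain with 2 µM TOTO-1 for 15 minutes.

Adopt the lowest dose that yields clear signal on unbroken strands, usually 0.05–0.1 mg/mL. Strands begin to fragment near the top of this range, so retain the untreated coverslip as a structural reference. Scrambled-probe, FLAP-only and knockout controls require equal digestion, since they would otherwise be blank regardless of specificity.

The evidence covers only a few transcripts, mainly in one strain. Repeat the titration for every sample type and enzyme batch.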